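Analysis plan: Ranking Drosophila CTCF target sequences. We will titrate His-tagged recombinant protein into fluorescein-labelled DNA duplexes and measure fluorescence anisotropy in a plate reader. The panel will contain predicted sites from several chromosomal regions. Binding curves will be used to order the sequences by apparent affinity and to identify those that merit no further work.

A quick ranking made with the zinc-finger domain could dismiss real targets as nonbinders. In gel shifts, GST fusions carrying only the 11 fingers of fly CTCF fail to detect certain Bithorax complex sites bound by an equal mass of full-length fusion. Our tag, readout and wider panel differ, so we regard this as a risk to check.

The primary analysis will therefore use full-length CTCF. Each plate will include a known site, an unrelated duplex and protein-free wells, and curves will be fitted only when these perform as expected. Flat full-length curves will be reported as no detectable binding over the concentrations tested.

Any flat curve obtained with the finger domain will be classed as indeterminate and repeated with the complete protein. Those paired titrations will also show whether the discrepancy arises in our assay.

The ranking will describe purified components, with statements about occupancy in cells reserved for chromatin immunoprecipitation. We will retire a sequence only after it fails to bind full-length CTCF on a valid plate.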